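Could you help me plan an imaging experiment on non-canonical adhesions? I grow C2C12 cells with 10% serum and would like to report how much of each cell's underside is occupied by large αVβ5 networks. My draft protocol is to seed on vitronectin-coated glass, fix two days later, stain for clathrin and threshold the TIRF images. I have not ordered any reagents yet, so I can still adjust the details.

Order rat-tail collagen I and use it in fibrillar form. Vitronectin binds αVβ5, yet needs roughly ten days to produce large networks, whereas collagen fibrils suit your two-day schedule.

Working cold, mix collagen stock (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer at 8:1:1. Aim for pH 7.4, with final concentrations of 26 mM bicarbonate and 20 mM HEPES. Centrifuge for 3 minutes at 9,000 g and 4 °C, then smear the thinnest possible film on cold glass. After 5 minutes on ice, give it 30 minutes at 37 °C in 5% CO₂. Plate without letting it dry. A dilute acidic coating may not behave the same way.

Change the stain too, since a clathrin threshold misses most of a network. Outline connected structures positive for αV and stonin1 and negative for vinculin, then divide their area by the cell footprint. Report clathrin plaques separately.

Collagen's lead has not been rigorously quantified. Confirm it by scoring the fraction of network-bearing cells on both coatings daily for three days.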